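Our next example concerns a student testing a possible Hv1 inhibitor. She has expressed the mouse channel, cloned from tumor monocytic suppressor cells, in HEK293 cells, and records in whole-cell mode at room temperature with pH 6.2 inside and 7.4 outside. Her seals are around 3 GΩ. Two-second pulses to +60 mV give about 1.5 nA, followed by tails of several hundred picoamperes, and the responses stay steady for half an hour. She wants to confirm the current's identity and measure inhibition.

She should use ordinary voltage steps and measure tail reversal in every cell. That approach becomes unreliable in small, fragile cells, such as freshly sorted monocytic suppressor cells, where currents often stay below 100 pA and leak drags the reversal toward zero. There you would rely on leak-corrected ramps, pH responses and a reference blocker. Her cells, however, give nanoampere currents and withstand prolonged pulsing. Her seal passes only about 20 pA at +60 mV, which is small beside the signal.

First, she should use strongly buffered solutions with impermeant ions, compensate series resistance, and hold at −80 mV.

Second, she should record a family of two-second steps in 10 or 20 mV increments, subtracting leak estimated below threshold. Large currents deplete internal protons, so she should keep depolarizations moderate and allow recovery between them.

Third, she should open the channels with a fixed prepulse, return to a range of voltages, and find where the tail changes sign. The prediction is about −59 mV multiplied by outside pH minus inside pH, or roughly −70 mV. Repeating this at another bath pH should move reversal in the predicted direction by close to the predicted amount. A large discrepancy deserves investigation, starting with pH control.

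Fourth, she should repeat one test pulse until the baseline is steady, apply the compound to plateau, and divide the remaining current by baseline. Time-matched vehicle recordings and washout will help separate inhibition from rundown, and untransfected cells will show the background current.

Finally, she should repeat the step family and the tails in the compound. A changed reversal would suggest altered internal pH or selectivity, while slower activation or a displaced activation curve would reveal an effect on gating. A ramp alone would blur these possibilities, so she has good reason to keep the steps.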